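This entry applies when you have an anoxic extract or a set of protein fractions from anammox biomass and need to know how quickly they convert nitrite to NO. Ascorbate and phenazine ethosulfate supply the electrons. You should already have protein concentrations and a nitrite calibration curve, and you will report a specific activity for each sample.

1. Prepare anoxic 200 mM phosphate, pH 6.2, containing 1 mM ascorbate and 0.2 mM phenazine ethosulfate. More acidic buffer or over 2 mM ascorbate encourages chemical nitrite loss.
2. Use 20–40 µg extract protein per mL, or one-sixth volume of a fraction, to keep consumption gradual.
3. Add 0.5 mM nitrite and seal 0.3 mL in a 20 mL vial. Ample headspace raises activity, probably by removing NO.
4. **Incubate on a stationary shelf**, dark and at 30 °C. Although shaking speeds gas transfer, it can lower activity, and diffusion should suffice at this depth. The evidence is slim, so test both ways, with blanks, for other species, pure enzymes, deeper liquid or much faster reactions. Shake only where it demonstrably helps.
5. Sample across two to four hours, because half an hour consumes only about 5% of the substrate.
6. Omit extract, ascorbate and mediator in separate controls, since real activity needs all three.
7. Divide the linear, blank-corrected rate in µM/s by protein in mg/mL, so that samples can be compared in nkat/mg.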